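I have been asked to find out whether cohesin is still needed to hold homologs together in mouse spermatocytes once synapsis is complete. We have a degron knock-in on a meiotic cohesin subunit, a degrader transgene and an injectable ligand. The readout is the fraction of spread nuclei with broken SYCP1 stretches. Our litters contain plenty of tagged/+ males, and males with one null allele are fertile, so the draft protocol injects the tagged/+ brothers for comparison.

Those brothers cannot be my baseline. Null/+ males build with subunits that stay intact, whereas tagged/+ males would lose subunits already built in. That can destabilize a structure despite the wild-type allele, hiding perhaps half my effect. I will compare injected tagged/tagged males with injected tagged/tagged brothers lacking the degrader, in which no target is destroyed. Induced heterozygotes become a partial-loss group. The evidence comes from fly cohesin, and labs report mixed results, so I will check our heterozygotes with and without the degrader.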